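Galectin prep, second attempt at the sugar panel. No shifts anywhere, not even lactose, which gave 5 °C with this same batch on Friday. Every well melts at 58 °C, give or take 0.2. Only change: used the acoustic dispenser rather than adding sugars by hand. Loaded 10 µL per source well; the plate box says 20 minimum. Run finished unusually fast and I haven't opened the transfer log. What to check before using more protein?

The sugars probably never reached the wells. At 10 µL you were below the source plate's minimum, so the dispenser likely skipped the transfers, which explains both the fast run and the identical melts.

Before using more protein, check these:

- Open the transfer log and look for failed transfers, low volume errors and actual volumes delivered.
- Compare 58 °C with Friday's no-sugar control. A match suggests the protein is fine. If it matches Friday's lactose value, look for lactose in the buffer.
- Refill the source wells to comfortably above 20 µL plus the volume you'll withdraw, staying below the maximum. Spin the plate and run a volume survey.
- Confirm the plate type and aqueous fluid setting, since concentrated sugars may need a different calibration. Test by dispensing onto a clear film and looking for droplets.
- Check that the programmed volume gives Friday's final concentration. Galectins usually need millimolar lactose, and 100 nL of 100 mM stock in 10 µL gives only 1 mM.

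Then run no sugar, hand-added lactose and dispensed lactose in triplicate. If both lactose sets shift by about 5 °C, repeat the panel. If only the hand-added set does, pipette the panel while you sort out the dispenser. If neither does, try fresh lactose and a fresh protein aliquot with reducing agent.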